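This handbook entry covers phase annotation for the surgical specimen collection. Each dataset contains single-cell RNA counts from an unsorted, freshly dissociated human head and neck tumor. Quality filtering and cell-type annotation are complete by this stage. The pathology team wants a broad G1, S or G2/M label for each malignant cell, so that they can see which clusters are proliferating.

Use Seurat's standard scoring. It can mislabel most cells as G1 in material such as purified S-phase mouse embryonic stem cells, probably because the markers fit those cells poorly. Our specimens are human tumors, the kind of material behind the default lists, so markers derived from paired DNA and RNA are unnecessary.

1. Run NormalizeData on the RNA assay, because raw counts reflect sequencing depth.
2. Check that most genes in cc.genes.updated.2019 are present, because missing genes weaken the scores.
3. Run CellCycleScoring with its S and G2/M lists on all malignant cells together, so that every cluster is measured against the same controls.
4. Accept the assigned phases. Two negative scores give G1, and otherwise the higher score wins. A large G1 class is ordinary here because it includes resting cells.
5. Plot PCNA, TOP2A and MKI67 by cluster, because clear expression supports calls that scores near zero leave uncertain.
6. Report the combined S and G2/M fraction by cluster and patient, so that one specimen cannot dominate unnoticed. Describe it as an expression-based estimate.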